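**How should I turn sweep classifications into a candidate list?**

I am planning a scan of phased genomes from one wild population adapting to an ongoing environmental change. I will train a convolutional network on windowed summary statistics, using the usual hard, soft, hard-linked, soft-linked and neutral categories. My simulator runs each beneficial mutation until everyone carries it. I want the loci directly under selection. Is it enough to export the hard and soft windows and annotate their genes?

That export could leave out many of the loci you want. Your training sweeps are all finished, whereas your population's may not be. With simulated mosquito data, such a network misses most partial hard sweeps even when the selected site is dead center. It usually calls them linked, and calls only about one in twenty soft. Perhaps they resemble the flanks of completed sweeps, or perhaps the linked categories catch anything weak or unfamiliar.

Reports from different labs disagree, so begin by testing your own network.

1. Using your population's inferred history, simulate a few hundred centered hard sweeps ending at frequency 0.3, and as many at 0.6 and 0.9.
2. Classify them together with completed sweeps and neutral windows. If the controls behave but the partial sweeps often come out linked, neutral or soft, retrain.
3. Add four categories, namely partial hard, partial soft, linked to partial hard and linked to partial soft. This is the essential change.
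4. Simulate 2,000 regions for each of the nine categories, applying your missing-site masks and mispolarization rate. Let partial sweeps finish anywhere from 0.20 to 0.99, and let soft sweeps begin at frequencies up to 0.20.
5. Divide regions into 11 subwindows. Put the selected site in the central one, or in a randomly chosen flank for linked examples.
6. Compute iHS and SAFE summaries with your usual statistics, normalize each across subwindows, and group related ones together.
7. Evaluate the old and new networks on simulations withheld from training.

You may go from finding one partial hard sweep in five to finding four. Expect a smaller gain for partial soft sweeps, about a quarter of which remain labeled neutral. If detection improves while false positives and the original categories stay about the same, use the new network and export all four directly selected categories.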